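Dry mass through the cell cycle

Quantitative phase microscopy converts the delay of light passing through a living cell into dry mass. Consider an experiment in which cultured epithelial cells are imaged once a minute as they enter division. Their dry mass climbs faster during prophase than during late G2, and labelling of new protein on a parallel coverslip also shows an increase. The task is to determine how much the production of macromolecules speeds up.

Most people would convert the steeper slope directly into synthesis. However, cells swell on entering mitosis, and dry mass counts any solutes they take up, even while translation rises. Repeat the imaging with vehicle and with 10 µM EIPA, a sodium–proton exchange inhibitor. Verify that swelling is suppressed and that G2 growth and translation are unchanged, then use the inhibited prophase-to-G2 rate ratio to estimate net biosynthesis. If translation falls too, the contributions cannot be separated. Evidence for this control is limited, so validate it in your own cells.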